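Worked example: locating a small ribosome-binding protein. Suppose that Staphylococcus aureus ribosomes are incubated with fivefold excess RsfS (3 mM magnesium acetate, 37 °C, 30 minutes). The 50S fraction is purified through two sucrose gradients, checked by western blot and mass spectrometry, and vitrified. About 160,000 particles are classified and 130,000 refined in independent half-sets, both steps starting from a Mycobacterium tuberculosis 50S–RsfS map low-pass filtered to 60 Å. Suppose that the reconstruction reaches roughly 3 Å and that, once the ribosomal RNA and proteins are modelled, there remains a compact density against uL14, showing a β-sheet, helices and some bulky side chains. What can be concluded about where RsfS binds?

Start with what the sample contains. Free RsfS is a small protein of roughly 13 kDa and would stay near the top of a sucrose gradient. Detecting it in the 50S fraction after two gradients would mean that it travels with the subunit, although neither a blot nor mass spectrometry says where it sits.

The position comes from the map, and here we should ask whether the starting reference, which already contained RsfS, could have planted the density. Alignment can reproduce features of a reference, and independent half-sets do not rule that out for features that both were given. What matters is how much information survived the filter. RsfS is roughly 30 Å across, so at 60 Å it is at most a slight bulge on the subunit. Seeing helices requires about 9 Å resolution, separating β-strands requires better than 5 Å, and recognising bulky side chains requires about 4 Å or better. None of that detail was supplied. Alignment is also dominated by the subunit itself, which is about a hundred times heavier, so an unsupported bulge would fade during refinement. The structured density must come from the particle images.

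Next comes identity. The ribosomal RNA and proteins are already accounted for, RsfS was the factor added, and a compact domain with a β-sheet and helices matches its fold. Building the S. aureus sequence into the density, with the bulky side chains as landmarks, establishes its orientation and which residues face the ribosome.

We can conclude that RsfS binds the S. aureus 50S subunit at uL14, on the face that normally meets the 30S subunit, where it is well placed to obstruct subunit joining.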